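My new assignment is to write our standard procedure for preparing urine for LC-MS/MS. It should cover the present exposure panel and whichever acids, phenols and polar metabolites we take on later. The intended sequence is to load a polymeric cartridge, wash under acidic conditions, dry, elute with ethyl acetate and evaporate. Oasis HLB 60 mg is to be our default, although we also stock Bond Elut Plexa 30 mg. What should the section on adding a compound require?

It would be easy to let a new compound inherit the panel's recovery, since most do well on either cartridge. But that can be wrong by a factor of ten. In this sequence, HLB delivers only about a tenth of 4′-hydroxy-3-phenoxybenzoic acid, and Plexa delivers it all. Plexa is also much better for bisphenol S, diphenyl phosphate and perfluorooctanoic acid. Perhaps HLB grips them too firmly, or perhaps it dries less thoroughly.

Nor can I simply prescribe Plexa. For reasons I can't give, it mostly loses 5-hydroxy-imidacloprid, which comes through HLB completely. Chemical class won't sort these cases, so my central requirement is a comparison of both cartridges for every addition.

1. The analyst checks pooled urine for the compound and uses a labeled analog if it is present.

2. Spike levels are chosen after measuring ion suppression against a solvent standard. Complete extraction does not guarantee a strong signal.

3. Each sorbent gets a reagent blank, a urine blank and six further aliquots. Three receive the new compound and the full panel before extraction. The other three receive them once eluted, prior to evaporation.

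4. The wash is 1% formic acid in 5% methanol, followed by drying and ethyl acetate. Each liquid is used at 1 mL for Plexa and 2 mL for HLB, in proportion to bed mass.

5. For each compound, the pre-extraction area is expressed as a percentage of the post-extraction area. Both sets share the same matrix and evaporation, which isolates the extraction loss.

6. If both sorbents disappoint, the analyst examines the flow-through, the wash and an extra methanol eluate. Material in either early fraction was poorly retained. Material in the methanol points to testing another eluent first.

The rule I'll write is to stay with HLB when recovery is close to 100%, and, when losses are large, to adopt whichever cartridge best recovers the compounds needing the lowest limits.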